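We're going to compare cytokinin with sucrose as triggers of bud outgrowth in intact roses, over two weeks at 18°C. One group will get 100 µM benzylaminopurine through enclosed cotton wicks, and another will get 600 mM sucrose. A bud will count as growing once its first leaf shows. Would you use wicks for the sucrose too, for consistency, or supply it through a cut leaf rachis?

You would be asking the same hardware to carry two solutions that differ six-thousandfold in concentration. A trace solute can usually stay dissolved when some water is lost along a carrier, whereas an abundant one may come out of solution. Identical equipment can thus handicap just one side of a comparison.

The handicapped side here is sucrose. The hormone would arrive while some of the sugar stayed on the thread, and cytokinin might win for reasons unrelated to the buds.

Rose wicks are fine for hormones, but sugar can crystallize along them at 300 mM or more, enclosed or not. Residual evaporation is probably responsible. Change the route and leave the sucrose at 205 g/L.

At the target node, cut the leaf back to its lowest pair of leaflets and put the rachis tip directly into a filled 1.5 mL tube. Because the wounds differ, give each route its own control: solvent by wick, and osmotically matched mannitol by rachis. Replenish the tubes so that the tips never emerge, and at one week cut back another 0.5 cm, reimmersing right away.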